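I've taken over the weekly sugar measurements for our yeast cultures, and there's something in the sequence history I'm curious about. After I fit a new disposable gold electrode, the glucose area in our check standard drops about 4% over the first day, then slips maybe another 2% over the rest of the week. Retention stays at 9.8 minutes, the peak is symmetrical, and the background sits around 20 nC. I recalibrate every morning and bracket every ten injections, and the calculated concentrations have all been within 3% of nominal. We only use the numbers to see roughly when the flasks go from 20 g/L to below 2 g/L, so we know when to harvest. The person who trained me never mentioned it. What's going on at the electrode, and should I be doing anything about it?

That sounds like normal settling of a new electrode, and you don't need to change anything. The waveform repeatedly oxidizes and reduces the gold to keep it clean, which reshapes the fresh surface and slightly changes its response. Most of that happens early, and slow wear probably explains the rest.

Your steady retention, peak shape and background all suggest a healthy system. Daily calibration takes care of the drift, and results within 3% are far better than you need to follow glucose from 20 to below 2 g/L.

Replace the electrode on your usual schedule, or sooner if bracketing standards start failing, noise climbs or the response falls much faster than usual. If convenient, fit it the afternoon before a run so it can settle overnight with eluent flowing and the cell on.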